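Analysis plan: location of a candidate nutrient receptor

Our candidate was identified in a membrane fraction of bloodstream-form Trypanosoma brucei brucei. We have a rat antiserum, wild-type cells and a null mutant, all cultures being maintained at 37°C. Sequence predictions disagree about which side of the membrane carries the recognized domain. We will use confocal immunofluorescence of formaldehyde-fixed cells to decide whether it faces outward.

**Primary preparation.** Conclusions will rest on cells chilled before fixation. Fixing at growth temperature can erase staining beneath the variant surface glycoprotein (VSG) coat, apparently by cross-linking it into a Triton-resistant barrier.

Cultures will receive five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. After pelleting and washing at 4°C, cells will be resuspended cold, mixed 1:1 with ice-cold 6% paraformaldehyde, and held at 0°C for 10 minutes.

**Comparison.** A parallel sample will be fixed at 37°C. Both will be stained with and without 0.1% Triton and imaged identically.

| Signal appears | Provisional reading | Matching control |
|---|---|---|
| In all four conditions | Exposed | VSG |
| Only with detergent | Internal | Tubulin |
| Only after cold fixation, without needing detergent | External but shielded | ISG-70 |

**Acceptance.** We will interpret a negative only if ISG-70 stains in that preparation, since the other controls work despite masking. Signal must be absent from the null mutant.

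**Limits.** Support for this scheme is qualitative and narrow, so any outward-facing assignment will require confirmation by non-penetrating labelling.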